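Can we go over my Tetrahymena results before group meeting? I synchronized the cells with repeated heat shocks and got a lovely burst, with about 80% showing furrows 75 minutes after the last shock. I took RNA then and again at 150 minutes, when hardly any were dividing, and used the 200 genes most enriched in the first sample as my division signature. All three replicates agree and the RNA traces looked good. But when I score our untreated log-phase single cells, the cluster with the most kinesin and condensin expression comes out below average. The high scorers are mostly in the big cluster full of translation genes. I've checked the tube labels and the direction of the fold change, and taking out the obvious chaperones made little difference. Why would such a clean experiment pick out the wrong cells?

Your signature most likely measures recovery from heat shock. The samples differ in time since the last shock as well as in division, and cells rebuilding protein synthesis at 75 minutes would resemble your translation cluster. Replicates reproduce that confound faithfully, and removing chaperones leaves the rest of the recovery response.

Timing may add to it. Many division transcripts peak before furrowing, so they could already be falling at 75 minutes. Less likely, the score is tracking sequencing depth, so plot it against UMI count and rescore with expression-matched control genes.

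Before the meeting, check your 200 genes for ribosome biogenesis and translation functions, and look up the kinesin and condensin cluster's markers in your bulk data. If those markers rise at 75 minutes but miss the cutoff, recovery has crowded them out. If they're flat or higher at 150, the contrast missed their peak.

I'd rebuild the signature from genes that covary with those markers in untreated cells, then validate it against published cell cycle data or cells synchronized by elutriation. If you repeat the shocks, sample every 15 minutes from the last one, alongside an untreated culture and a single-shock control with little synchrony.

For group meeting, a volcano plot with translation genes and division markers in different colors should make the point in one slide.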